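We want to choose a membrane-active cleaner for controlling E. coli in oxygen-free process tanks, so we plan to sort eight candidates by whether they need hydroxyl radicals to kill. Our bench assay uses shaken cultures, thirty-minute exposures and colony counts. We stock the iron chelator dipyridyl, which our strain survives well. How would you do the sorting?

You may be tempted to let an additive stand in for a missing environmental factor. But additives have effects of their own, some of which emerge only in cells that are already hurt.

If dipyridyl stood in for oxygen removal, cleaners that kept killing would top your list, including any that merely interact badly with the chelator. Those might disappoint in the tanks.

Dipyridyl can be harmless alone yet boost the radical signal, DNA damage and killing from a membrane-active compound. Experience across labs is mixed, so check each candidate.

If you use it, test 0, 250 and 500 µM with and without cleaner in three independent cultures, and accept a lack of rescue only where hydroxyphenyl fluorescein shows radical suppression during co-treatment. Make the final choice by comparing aerobic and anaerobic killing without chelator, using anaerobic starters and purged medium in which an obligate aerobe cannot grow.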